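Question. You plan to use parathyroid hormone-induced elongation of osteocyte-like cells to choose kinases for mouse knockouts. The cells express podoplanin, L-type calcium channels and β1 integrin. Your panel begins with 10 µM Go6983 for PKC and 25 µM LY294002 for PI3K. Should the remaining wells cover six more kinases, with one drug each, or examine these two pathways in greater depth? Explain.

Model answer. The broad survey rests each attribution on a single compound. Whenever a compound reaches a second process feeding the same outcome, its effect misstates the intended target's contribution. Lake ecologists meet this with BES, an inhibitor of methane-making microbes that can also stimulate methane production, possibly through photosynthetic bacteria, and so conceal what it inhibits.

A side action that suppresses the outcome gives the opposite error, a false requirement. Go6983 and LY294002 both reportedly affect L-type channels, and channel blockers prevent elongation in these cells. Two hits would therefore probably reflect one off-target, and could launch two needless mouse lines.

Choose depth, but do not spend it all on replicates, viability or phosphorylation, which can look perfect despite this error. Add unrelated inhibitors: a broad-spectrum PKC inhibitor from another chemical class, a PKC-zeta pseudosubstrate for atypical PKC, and wortmannin at up to 1 µM, replenished to keep phospho-Akt suppressed. Test the PKC activator PMA alone, remembering that it addresses sufficiency and misses atypical PKCs. Test nifedipine and diltiazem separately to block the channels, treating high-dose effects as provisional. If a second inhibitor suppresses its kinase but spares elongation, regard the first hit as probably off-target and hold back that knockout.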